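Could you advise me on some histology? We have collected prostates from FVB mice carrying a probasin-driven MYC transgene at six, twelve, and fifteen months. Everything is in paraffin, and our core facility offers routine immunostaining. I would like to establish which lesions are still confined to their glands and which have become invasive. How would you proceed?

Most people would start by staining smooth muscle actin and calling unsheathed glands cancer. That overcounts here, since the muscle vanishes ahead of the basal cells in cribriform lesions that have not invaded.

Order consecutive H&E, actin, and keratin 5 slides instead. Let actin gaps guide you to suspect borders, then look for flattened basal cells, using benign glands as controls. Reserve "unequivocal carcinoma" for infiltration with total basal loss. List small buds leaving cribriform glands as apparent microinvasion, expecting their nuclei to be less abnormal than those in prostatic intraepithelial neoplasia.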